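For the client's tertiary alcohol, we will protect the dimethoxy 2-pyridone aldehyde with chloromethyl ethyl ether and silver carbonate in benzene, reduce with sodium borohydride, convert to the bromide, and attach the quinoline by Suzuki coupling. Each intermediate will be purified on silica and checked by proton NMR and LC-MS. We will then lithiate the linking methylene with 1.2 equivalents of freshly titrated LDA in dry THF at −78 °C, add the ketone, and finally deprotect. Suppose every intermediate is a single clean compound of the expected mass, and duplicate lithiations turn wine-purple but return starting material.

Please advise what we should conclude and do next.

The purple colour is encouraging, but I would not take it as proof that the methylene was fully lithiated. A trace of a delocalized anion can colour a whole flask. Fresh titration, dry THF and duplicate results make bad base or stray moisture unlikely, although titration measures LDA against a simple indicator, and this substrate offers it other places to react.

That sends me back to the protection. A pyridone can alkylate on nitrogen or oxygen. Silver carbonate in benzene usually favours oxygen, but that expectation comes from ordinary alkyl halides and is less secure with a highly reactive chloromethyl ether. Both isomers have the same mass and similar ethoxymethyl proton signals, and either could pass cleanly through reduction, bromination and coupling. An N-protected pyridone would have different acidic sites and could give a coloured, stabilized anion that adds poorly and reverts on workup. I cannot say that this is the compound in hand, but the stated checks do not settle it.

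Even the correct anion could return starting material. It may simply deprotonate the ketone, if that is enolizable, or add to give a crowded alkoxide that falls apart on warming. More base or a warmer reaction would be a guess at this stage, and warming could make matters worse.

I would conclude that the addition has failed under these conditions, with the route still open. First run HSQC and HMBC on the retained substrate. An acetal carbon near 90 ppm supports oxygen protection, whereas one near 70 to 78 ppm, with its protons correlating to both carbons flanking nitrogen, means the protection step needs redoing. If the structure is right, run one small lithiation, quenching half with deuterated acetic acid before ketone addition and half afterwards, both at −78 °C. No methylene labelling in the first half implicates lithiation, label lost in the second suggests enolization, and product appearing points to reversal during the earlier workups.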